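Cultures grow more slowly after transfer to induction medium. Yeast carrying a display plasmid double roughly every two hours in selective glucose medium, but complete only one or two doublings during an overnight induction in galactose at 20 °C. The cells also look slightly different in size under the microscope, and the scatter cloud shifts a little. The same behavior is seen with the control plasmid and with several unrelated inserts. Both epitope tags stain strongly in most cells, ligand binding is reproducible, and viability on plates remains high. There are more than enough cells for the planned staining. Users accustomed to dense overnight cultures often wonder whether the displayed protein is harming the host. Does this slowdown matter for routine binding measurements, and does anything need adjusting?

The slowdown is normal, and nothing needs adjusting. Galactose is a poorer carbon source, 20 °C slows growth, and induction adds some burden, so one or two doublings and modest size changes are expected. Matching behavior across inserts, strong staining and high viability argue against a toxic protein.

For consistent measurements:

- Start induction from log-phase cells at an OD600 of 0.5 to 1, and keep the duration fixed, typically 16 to 24 hours.
- Set scatter and singlet gates on induced cells, then measure binding in the tag-positive population.
- If more cells are ever needed, increase the culture volume, since warming can reduce display and glucose represses it.

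Investigate only if one construct grows much worse than the control, or if display or viability falls.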